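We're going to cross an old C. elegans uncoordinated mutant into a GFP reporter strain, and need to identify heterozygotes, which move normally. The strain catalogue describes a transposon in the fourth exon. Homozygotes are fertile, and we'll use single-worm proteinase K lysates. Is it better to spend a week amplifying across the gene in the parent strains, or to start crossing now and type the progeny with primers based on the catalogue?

Notice that what you can see and what you would amplify rest on different evidence. Abnormal behaviour suggests a broken gene, but says nothing about where or how it is broken. If the listed lesion isn't at the listed site, mutant DNA can amplify just like normal DNA. Your carriers would then be scored as noncarriers and thrown away.

That is only a suspicion for your worm. It comes from Drosophila ebony e^1, whose annotated exon 2 insertion is an undependable target: homozygotes can yield a normal-length product there. The cause is unknown, and not every lab's results agree. Fly workers can use e^11 instead, which has a PCR-visible deletion of about 500 bp and no detectable protein.

So spend the week. Amplify across exon four in uncoordinated homozygotes and wild types side by side. If the mutant product is larger, or absent with a junction you can sequence, go ahead. If the sizes match, abandon that assay and choose an allele with a lesion you can confirm, then test it on known heterozygotes.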